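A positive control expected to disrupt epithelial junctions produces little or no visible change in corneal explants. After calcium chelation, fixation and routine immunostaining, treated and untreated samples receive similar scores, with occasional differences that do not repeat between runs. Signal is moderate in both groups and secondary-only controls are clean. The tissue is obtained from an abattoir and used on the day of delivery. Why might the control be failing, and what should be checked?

My best bet is that the chelation is too weak for intact, stratified cornea, particularly if the protocol came from monolayers. Residual calcium uses up chelator, and junctions can reassemble during calcium-containing washes. Rinse three times in calcium- and magnesium-free buffer, then try 2 to 5 mM EGTA or EDTA at pH 7.4 and 37°C for 15, 30 and 60 minutes. Fix immediately, and keep untreated controls in calcium-containing buffer.

Next, the untreated tissue may already be damaged. Delay, drying and scalding at the abattoir injure the superficial cells that carry the tight junctions. Fix one cornea on arrival and look for continuous ZO-1 outlines. If they are patchy, request unscalded eyes, transport them cool and moist, and reject those with fluorescein uptake. Pair eyes from the same animal where possible.

The scoring could also miss real disruption. Sections hide breaks, deep projections merge layers, and loosened surface cells can wash away. Image flat mounts at the surface and measure ZO-1 continuity blind, recording cell loss separately.

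One run can separate these possibilities: compare arrival, buffer-only and chelated tissue, testing fluorescein penetration in parallel corneas. Leaky controls implicate the tissue or handling, no leak after treatment implicates chelation, and increased leak with unchanged scores implicates the readout. If it remains unclear, test the same solutions on an epithelial monolayer such as MDCK.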